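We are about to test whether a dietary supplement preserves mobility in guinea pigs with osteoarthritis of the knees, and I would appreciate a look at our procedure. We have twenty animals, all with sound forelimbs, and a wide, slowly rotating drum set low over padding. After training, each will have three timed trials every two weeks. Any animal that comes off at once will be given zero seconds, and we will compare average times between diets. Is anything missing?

Add a column for whether the animal tried. Otherwise, guinea pigs that simply step off will look disabled, blurring any dietary difference. Before starting, define an attempt, such as active stepping or bracing to stay up. That definition is untested, so check agreement between two blinded observers on pilot videos. Record it before the time. Keep zeros from genuine attempts. After a non-attempt, check for pain, allow rest and retry twice, then code refusal and leave the time empty. Average attempted trials and report refusals by diet. Since sore knees may cause refusal, also analyze refusals as zeros.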